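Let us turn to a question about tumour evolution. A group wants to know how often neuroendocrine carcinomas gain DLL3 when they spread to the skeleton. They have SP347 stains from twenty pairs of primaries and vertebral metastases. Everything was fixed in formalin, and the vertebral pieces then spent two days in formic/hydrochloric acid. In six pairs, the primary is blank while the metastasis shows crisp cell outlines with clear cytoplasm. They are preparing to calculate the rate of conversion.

Before you calculate anything, ask what else differs within each pair. Only the metastasis went through acid. You might think that makes a gain more convincing, since acid damages antigen. But prolonged strong acid can also give negative cells membranous SP347 staining, whereas real expression is typically granular and cytoplasmic. Processing alone could produce those six conversions.

So confirm each block's treatment, and score membrane and cytoplasm separately. Label the six metastases "indeterminate, possible decalcification artefact", however extensive the staining. Count them neither as gains nor as unchanged negatives, because acid may also have erased real signal. For that reason, you should distrust apparent losses as well.

Next, find tumour from those lesions that was undecalcified, or gently decalcified by a validated process, and stain it. Recutting the same blocks will not help. Calculate conversion from the pairs you can interpret, and state how many remain unresolved.

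This warning rests on limited cell-line evidence, so there is no correction factor. You can check your own process by putting known negative material through it.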